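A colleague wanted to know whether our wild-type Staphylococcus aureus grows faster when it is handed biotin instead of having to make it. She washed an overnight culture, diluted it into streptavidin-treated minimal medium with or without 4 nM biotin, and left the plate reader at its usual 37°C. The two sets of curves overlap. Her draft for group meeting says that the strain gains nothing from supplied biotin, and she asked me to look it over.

Her conclusion holds only for 37°C. The benefit of a vitamin that a cell can make depends on temperature, and it can vanish at the optimum, because costly synthesis need not limit growth. She should repeat both conditions at 30°C, where biotin may cut the doubling time by about a third. She should allow about 40 hours, fit ln(blank-corrected OD) against time during exponential growth, and report ln2/slope with the temperature and medium. Results from other labs are mixed, so she needs to confirm the effect in her own strain.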